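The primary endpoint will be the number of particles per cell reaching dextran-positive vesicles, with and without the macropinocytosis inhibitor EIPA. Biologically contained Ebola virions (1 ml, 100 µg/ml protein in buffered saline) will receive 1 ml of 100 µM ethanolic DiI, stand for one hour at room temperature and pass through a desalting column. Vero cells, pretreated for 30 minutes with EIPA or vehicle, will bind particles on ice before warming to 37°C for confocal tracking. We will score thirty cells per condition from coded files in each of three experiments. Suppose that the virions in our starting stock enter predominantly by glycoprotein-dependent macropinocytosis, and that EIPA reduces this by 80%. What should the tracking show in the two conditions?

If this gave a wrong answer despite good vehicle controls and coded scoring, I'd look for something both arms share, which leads me to the labelling. Dye in the envelope could hinder entry, although modest DiI loading is usually tolerated. The solvent matters far more: equal volumes give about 50% ethanol for an hour. That is a disinfectant-like exposure, very likely to disrupt the envelope and denature its glycoprotein.

Would I notice? The column removes ethanol but cannot repair virions, and stained debris and DiI aggregates can emerge in the void volume as convincing spots. Cells can engulf these alongside dextran. Because EIPA suppresses fluid uptake generally, even the inhibitor response could look right.

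I therefore wouldn't expect the tracking to measure the stock's 80% reduction. Most likely, vehicle cells will show irregular, often stationary spots with few reaching dextran-positive vesicles, and EIPA may lower that small count further. Even an 80% drop would describe debris uptake. I'd label fresh material with final ethanol at roughly 1% or less, check integrity and entry against unlabelled stock, and run a dye-only preparation through the column. Only then would I expect EIPA counts near one-fifth of vehicle.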